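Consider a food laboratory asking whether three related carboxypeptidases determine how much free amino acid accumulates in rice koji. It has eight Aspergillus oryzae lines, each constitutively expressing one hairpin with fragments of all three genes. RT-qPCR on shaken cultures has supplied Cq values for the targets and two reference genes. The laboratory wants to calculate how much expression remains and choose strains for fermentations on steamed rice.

Begin with what sets a transcript's level. In a simple steady-state model, wild type makes it at rate s and degrades it with rate constant d, giving s/d. A transformant makes it at rate s′ and adds an RNAi decay constant k, giving s′/(d + k). Relative expression is therefore

R = (s′/s) × d/(d + k).

The second factor represents silencing. The first allows the gene to respond when its relatives are suppressed. Both may vary with growth conditions, and a constitutive hairpin promoter fixes neither. If transcription rises enough, R exceeds one while RNAi is still operating. Thus R in a flask does not determine R on rice, and one gene's R does not determine another's.

Now consider the measurement. When product doubles each cycle, starting template is proportional to 2^(−Cq). Correcting for fungal input gives

ΔCq = target Cq − mean reference Cq.

Comparing strains gives

ΔΔCq = line ΔCq − wild-type ΔCq, and R = 2^(−ΔΔCq).

Nothing in these subtractions removes the dependence on conditions. Both strains must be sampled on rice at the same time.

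The procedure follows. Track wild type on rice to choose early and established stages covering each target's induction. Grow all candidates, wild type and an empty-vector control in at least three independent batches. Measure every target and untargeted paralog with primers outside the hairpin, using stable, fungus-specific references. Select on the separate rice values of R, considering transcript abundance too. If a gene escapes in every line, redesign or exclude it from the claim. During the final fermentations, remeasure expression, assay total carboxypeptidase activity and require independent lines to agree.

Cross-regulation is a plausible explanation, and condition-dependent escape is documented in only a few fungi. Comparing flask and rice values will show whether it occurs here.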